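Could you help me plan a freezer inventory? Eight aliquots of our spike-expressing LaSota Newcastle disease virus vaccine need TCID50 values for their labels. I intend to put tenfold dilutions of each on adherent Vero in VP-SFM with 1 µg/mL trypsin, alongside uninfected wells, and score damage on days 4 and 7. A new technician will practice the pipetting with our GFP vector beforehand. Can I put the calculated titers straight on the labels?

Your vaccine is going onto Vero in VP-SFM, which is the sensitive setup for this construct. Underestimation arises when spike-expressing Newcastle disease virus is titrated on HEK293 in DMEM, a weakness that the GFP vector hides by reading similarly in both cultures. Whether that comes from missed damage or poorer infection, your plates do not involve that setup, and GFP serves only for practice.

Run the eight aliquots as planned. Score rounding, aggregates and monolayer disruption, calculate by Spearman–Kärber, and write those titers on the labels.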